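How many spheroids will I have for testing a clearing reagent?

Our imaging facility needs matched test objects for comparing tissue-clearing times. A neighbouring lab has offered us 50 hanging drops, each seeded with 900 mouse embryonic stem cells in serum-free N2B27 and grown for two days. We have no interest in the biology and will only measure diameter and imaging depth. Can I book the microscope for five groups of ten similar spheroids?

Booking for 50 similar spheroids would probably underestimate their number, perhaps severalfold, and overestimate their size and uniformity. Such N2B27 drops typically produce multiple unequal aggregates. One per drop is the expectation for serum with LIF.

For matched objects, ask for non-adherent, round-bottomed wells, where cells in N2B27 coalesce, and confirm one per well at 48 hours. If you accept the drops, photograph about ten before pooling, because the evidence is limited and qualitative. Measure the diameters, and plan for 50 × mean aggregates per drop × fraction recovered.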